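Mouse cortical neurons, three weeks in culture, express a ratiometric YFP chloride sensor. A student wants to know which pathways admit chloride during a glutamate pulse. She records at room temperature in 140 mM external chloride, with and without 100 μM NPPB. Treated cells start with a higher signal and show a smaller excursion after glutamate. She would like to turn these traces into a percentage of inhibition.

These traces arise because chloride quenches YFP, as do protons. Chloride flow through channels depends on both conductance and driving force, so influx is proportional to g × (Vm − ECl), where Vm is membrane potential and ECl is the chloride reversal potential. Setting that flow to zero gives, with Vm in millivolts:

[Cl]in = [Cl]out × 10^(Vm/59).

Her bath therefore gives about 9 mM at −70 mV and 13.5 mM at −60 mV. A blocker that lowers g but also depolarizes can raise chloride through whatever remains open. Calling the elevated start acidification would overlook this. Each control follows from these relations.

1. The drug can move the starting point. Record in tetrodotoxin and matched vehicle, add NPPB alone, and allow three to four minutes for settling. Report that shift, and measure glutamate responses from the new level.
2. Influx needs an external supply, which gives the most useful test. Repeat in about 8 mM chloride, substituting gluconate. Loss of the rise supports entry, while persistence suggests pH or optics. Add a pH indicator, since substitution can disturb pH.
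3. Flow depends on voltage. In current clamp, test NPPB, glutamate and both. Look for depolarization by NPPB alone. If glutamate still reaches the same voltage, weaker excitation cannot explain the smaller response.
4. Entry requires Vm above ECl. Measure both with gramicidin perforated patches, since immature or loaded cells may fail this condition.
5. Another depolarization should mimic the rise. Try 20 mM potassium for one minute, remembering that it also slows KCC2 extrusion.
6. Concentration reflects entry and removal. Score baseline, peak and recovery separately across several blockers, as none is specific.

Inhibition is then 100 × (1 − treated amplitude/control amplitude). Direct evidence that depolarization causes the baseline rise is thin. She can test it by holding voltage constant while adding NPPB.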